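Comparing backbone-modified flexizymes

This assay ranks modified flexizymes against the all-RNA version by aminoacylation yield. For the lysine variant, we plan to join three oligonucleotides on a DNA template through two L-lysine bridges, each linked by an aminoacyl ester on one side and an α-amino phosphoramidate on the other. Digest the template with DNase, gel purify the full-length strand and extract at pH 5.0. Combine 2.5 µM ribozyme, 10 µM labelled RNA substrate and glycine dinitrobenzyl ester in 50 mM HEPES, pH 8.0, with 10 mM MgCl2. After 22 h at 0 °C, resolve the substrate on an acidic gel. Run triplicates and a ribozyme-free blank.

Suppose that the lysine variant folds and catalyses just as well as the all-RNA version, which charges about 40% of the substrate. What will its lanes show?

Let's follow one ribozyme molecule, remembering that a break at either bridge could inactivate it. Its warmest moments are probably the DNase digestion and preparative gel. Breaks before or early in that separation cost us recovery, but the fragments are left behind when we cut out the full-length band. It then sits at pH 5.0, where the esters are well protected. Phosphoramidates dislike acid, but an ordinary cool extraction at this mild pH should cost little.

Now it spends 22 hours at pH 8.0 with magnesium, and we might fear ester hydrolysis. Ordinary aminoacyl esters are labile largely because their protonated α-amino group activates the carbonyl. In our bridges, that nitrogen is tied up in a phosphoramidate, which removes much of the activation, and we are also working on ice. Could lysine's side chain attack the ester instead? It is almost entirely protonated at this pH and would have to close a seven-membered ring, so that should be slow too.

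How much breakage would matter? Charging 40% of 10 µM substrate takes about 1.6 turnovers per ribozyme, so we have no excess of catalyst to hide losses. Still, to halve the average intact population, each bridge would need a half-life of roughly a day or less. Several days or longer is more plausible at 0 °C. As a useful comparison, the glycyl ester we are measuring is the more activated kind, and it survives well enough to accumulate in this same buffer.

So the lysine lanes should look much like the all-RNA lanes, with a main uncharged band and a slower glycyl-RNA band holding about 40% of the label, perhaps a few points less. The blank should show essentially no shift. Only the substrate is labelled, so any ribozyme fragments will be invisible, and there should be too few to make this variant look substantially worse.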